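A virologist who opens non-replicating HIV particles with a pore-forming peptide would naturally assume that their cores now depend on an added stabiliser, IP6. Yet at low peptide doses they make DNA without it, possibly because leftover membrane holds them together.

Similar trouble attends a fragment of the cell protein Alix, which grips the viral protein Gag at two sites. A mutation can break one grip while the other keeps a binding test positive. In both cases, a test that records only success can miss the loss of one means of achieving it.

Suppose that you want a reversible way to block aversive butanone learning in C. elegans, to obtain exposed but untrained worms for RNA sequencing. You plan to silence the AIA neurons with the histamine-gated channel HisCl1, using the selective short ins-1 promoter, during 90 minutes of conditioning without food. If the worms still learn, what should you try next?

Before moving to another neuron, consider that you would have removed one support and measured only the finished behaviour. Anything else sustaining that behaviour would conceal the loss. AIA corresponds to the missing stabiliser or broken grip, and other neurons probably supply the remaining support, although weak silencing is also possible. You could abandon a useful target.

For this task, learning survives acute silencing through either the short ins-1 promoter or ttx-3 intron 7, but nearly disappears with a gcy-28d line that reaches AIA and several other neurons. Try that broader driver, choosing a line by its fluorescence pattern, since transgenes vary. Condition with and without 1 mM butanone, each with and without 10 mM histamine, and require normal learning when histamine is absent. Before connecting any expression changes to AIA, knock down HisCl1 there with sense and antisense RNA from the long ins-1 promoter, and ask whether learning returns.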